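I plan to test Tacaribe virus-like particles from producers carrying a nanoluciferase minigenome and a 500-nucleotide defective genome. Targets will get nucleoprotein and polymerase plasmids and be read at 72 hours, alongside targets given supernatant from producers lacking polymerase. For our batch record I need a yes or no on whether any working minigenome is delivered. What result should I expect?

Best answer: You're boosting a downstream signal, which can make a partial loss look like none. In this assay, helper plasmids in the targets obscure most of a defective genome's inhibition, probably by providing enough replication machinery for both genomes. That misleads anyone who takes equal brightness to mean no interference.

Your record, though, asks only whether some functional minigenome arrives. Masking may well happen, but reduced delivery and full delivery both count as yes, and helpers can't make reporter without a template.

Expect a clear positive, possibly almost as bright as a batch with no defective genome. Keep the helper plasmids, read at 72 hours, and score against your planned background control.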